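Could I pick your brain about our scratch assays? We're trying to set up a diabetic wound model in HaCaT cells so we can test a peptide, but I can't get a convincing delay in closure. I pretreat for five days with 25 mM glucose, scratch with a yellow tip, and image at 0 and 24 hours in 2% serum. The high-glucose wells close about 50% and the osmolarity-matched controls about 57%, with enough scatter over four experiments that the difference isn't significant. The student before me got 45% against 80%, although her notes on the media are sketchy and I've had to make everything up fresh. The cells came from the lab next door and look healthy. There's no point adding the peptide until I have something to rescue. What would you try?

I'd check the glucose in your base medium first. HaCaTs are usually kept in high-glucose DMEM, which is already 25 mM (4.5 g/L). If you're adding sugar to that, you're comparing high with higher. Even if your bottle is low glucose, the cells may have spent years at 25 mM next door. Your numbers fit, since your treated wells close about as well as hers (50% against 45%), while your controls are much slower (57% against 80%).

Look up both labs' media, and try the old orders for what your predecessor used. If either of the current media is high glucose, adapt the cells to 5.5 mM (1 g/L) for two to three weeks, or thaw one of her vials if any survive. Then compare 5.5 mM, 25 mM total, and 5.5 mM plus 19.5 mM mannitol for your five days and throughout the scratch. Feed daily, because dense cultures can exhaust low-glucose medium, which also slows controls. The plain 5.5 mM group will show whether the osmotic control is itself holding them back.

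If you've been matching osmolarity with L-glucose, that could also hide the delay. It isn't metabolized, but it shares D-glucose's chemical reactivity and can reproduce some of its effects. It may or may not slow HaCaTs, so run it at 19.5 mM beside the mannitol. If wells with either glucose close more slowly than those with mannitol, the delay probably isn't osmotic, and mannitol should be your control.

If the sugars were right all along, I'd next suspect that your serum lot supports less migration at 2%. One plate of control cells with 1, 2 and 5% serum, plus 10 ng/mL EGF as a positive control, will tell you. Pick conditions giving about 80% closure. If even EGF barely helps, test for mycoplasma and get a fresh, low-passage stock.

To cut the scatter, scratch equally confluent monolayers, rinse off debris, and measure wound area at the same marked positions, adding a 12 or 16 hour image. Starting width strongly affects percent closure, so report distance migrated too, or use silicone inserts for uniform gaps.

If controls reach 80% and the delay is still small, extend pretreatment to 10 to 14 days, then try 50 mM with matched mannitol, accepting that it's less physiological. Freeze plenty of adapted cells so the peptide experiments all start from the same stock.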